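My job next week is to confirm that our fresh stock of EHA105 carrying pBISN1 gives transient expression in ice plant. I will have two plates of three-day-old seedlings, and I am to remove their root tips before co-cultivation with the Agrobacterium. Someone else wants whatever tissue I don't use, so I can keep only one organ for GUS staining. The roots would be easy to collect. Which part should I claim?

I need the cotyledons. Taking off the root tips will raise the share of seedlings that stain, but with this strain and vector at this age, the roots don't turn blue. Most staining is in the cotyledons, with the hypocotyl positive less often. White roots would be no evidence against the stock, and could set me troubleshooting something that works. With a different construct or assay I would compare equal amounts of all three organs first. For this check, I'll make the cut, stain the seed leaves and give away the rest.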